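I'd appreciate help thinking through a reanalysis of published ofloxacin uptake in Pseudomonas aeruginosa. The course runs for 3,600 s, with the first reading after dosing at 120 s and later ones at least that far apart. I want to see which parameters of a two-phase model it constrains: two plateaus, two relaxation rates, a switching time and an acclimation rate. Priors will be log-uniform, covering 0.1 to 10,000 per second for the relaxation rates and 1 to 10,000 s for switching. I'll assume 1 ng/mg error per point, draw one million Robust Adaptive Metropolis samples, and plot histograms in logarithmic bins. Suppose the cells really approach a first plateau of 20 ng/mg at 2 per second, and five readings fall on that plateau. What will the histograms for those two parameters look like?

The first plateau will give a narrow peak near 20 ng/mg. Its relaxation rate will give an essentially flat histogram across the whole prior, from 0.1 to 10,000 per second, with no feature at the true value of 2.

Five readings with an error of 1 ng/mg fix the plateau to about 1/√5, or 0.45 ng/mg. Expect a roughly bell-shaped peak centred on their mean, with about 95% of the samples within 0.9 ng/mg either side.

A rate of 2 per second means a time constant of half a second, so the rise is over long before your first reading. Even at the slowest rate you allow, the shortfall from the plateau at 120 s is 20 × exp(−12), or roughly 0.0001 ng/mg. Every permitted rate therefore predicts the same readings to far within the error. The posterior simply returns the prior, and a log-uniform prior gives equal counts in logarithmic bins. You won't even see a drop at the low end, because the data only begin to object below roughly 0.02 to 0.03 per second.

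Could the flatness be the sampler's doing? That would require a real peak in the likelihood that the chain had failed to find, and the calculation above shows, without any sampling, that there is none along this rate. Finite, correlated sampling will add some ripple to the bin heights, but a longer chain or another algorithm would only smooth the same flat distribution.

You can report the first plateau as well constrained and its relaxation rate as unidentifiable from this time course. The data say only that the rise is essentially complete by 120 s. Measuring a rate of 2 per second would take readings within the first second or so.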